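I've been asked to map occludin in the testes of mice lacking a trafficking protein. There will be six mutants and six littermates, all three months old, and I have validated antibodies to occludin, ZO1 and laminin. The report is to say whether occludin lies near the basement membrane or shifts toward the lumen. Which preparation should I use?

Cross-sections come to mind, though they would give me only a location, and meeting one requirement can conceal failure at the next. A bacterial gene can keep its reading frame, after all, and still encode an inactive enzyme. In testis sections, ZO1 and occludin can sit together basally while their network is broken, so a claim of continuity takes confocal stacks of whole-mount tubules.

But to fall into that trap, I'd have to use position as evidence for something further. Here position is the entire question, and a transverse cut displays the whole distance from basement membrane to lumen.

Sections it is, then. I'll mark the basement membrane with laminin, choose round profiles at matched stages, and measure how far inward occludin lies. I'll summarize by mouse and report its position as basal or adluminal.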